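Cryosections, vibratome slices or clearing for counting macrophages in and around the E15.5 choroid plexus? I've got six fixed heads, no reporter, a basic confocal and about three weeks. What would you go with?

I'd go with cryosections for the stromal macrophages, since they fit comfortably into three weeks, but loosely attached surface cells can detach even on slides.

- Sink four heads in 30% sucrose, embed in OCT and cut 20 to 30 µm coronal sections onto charged slides. Dry them well and wash gently.
- Pilot one head with Iba1 at about 1:500, collagen IV and DAPI, so you can separate stromal from surface cells. If they were fixed for days, try citrate retrieval.
- Image every fifth section as 20x stacks, count nucleated cells and normalize to plexus volume.

For surface counts, try 500 µm vibratome slices from the other two, re-embedding each in agarose before staining to hold the cells. This is unproven for E15.5 plexus, so check for bare patches, clumps and uneven labeling.

Bare vibratome slices of 80 to 100 µm show morphology well, but the plexus can float out. Clearing suits whole plexus totals, though optimizing it could consume both your heads and your three weeks.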